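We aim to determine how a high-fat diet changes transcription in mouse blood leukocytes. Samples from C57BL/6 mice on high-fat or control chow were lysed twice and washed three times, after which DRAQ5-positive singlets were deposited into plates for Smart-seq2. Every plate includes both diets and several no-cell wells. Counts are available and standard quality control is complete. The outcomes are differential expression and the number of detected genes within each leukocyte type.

The DRAQ5 gate confirms that a nucleus is present, but it cannot exclude an accompanying red cell or reticulocyte. Such passengers contribute mostly globin mRNA, while the leukocyte provides enough genes to pass quality control. We therefore anticipate globin in a large minority of wells, perhaps four in ten, and occasionally at very high levels. It takes up reads and can bias both outcomes.

1. We will score every well as the mean of log(normalised counts per million + 1) across Hba-a1, Hba-a2, Hbb-bs and Hbb-bt. We will also record globin counts divided by total counts.

2. We will draw histograms of the score and of each gene. A peak near zero followed by distinct peaks in which the genes rise together will point to co-sorting. A uniform level that extends to no-cell wells will point to ambient RNA.

3. Tier boundaries will be placed at our own histogram's valleys, since peak positions shift with depth and scaling. If no valleys appear, we will use the continuous score.

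4. Wells with an unambiguous leukocyte identity and adequate non-globin depth will remain in the analysis. Globin alone does not make a cell erythroid, and excluding all positives could sacrifice much of the dataset.

5. Both outcomes will be modelled with diet, plate and tier as predictors and mouse as a random effect. This is the central safeguard. Tier will be categorical, because higher tiers might reflect either more red cells or less mature ones.

6. We will tabulate tiers by mouse, plate and diet to expose confounding, verify that clusters do not track tiers, and repeat the main comparisons using only globin-free wells.

Evidence for the expected frequency is thin, and the gain from adjustment is unmeasured, so we will report our own frequencies and both adjusted and unadjusted estimates. Before any larger collection, we will pilot a Ter119 exclusion gate to learn whether it reduces carryover.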